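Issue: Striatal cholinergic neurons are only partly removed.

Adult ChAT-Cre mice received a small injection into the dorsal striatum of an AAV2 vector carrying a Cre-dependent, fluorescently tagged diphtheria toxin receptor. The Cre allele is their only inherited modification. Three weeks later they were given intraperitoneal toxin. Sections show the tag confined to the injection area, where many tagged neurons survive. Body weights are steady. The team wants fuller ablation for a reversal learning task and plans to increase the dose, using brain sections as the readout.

The plan is sound. Raising a systemic dose until a brain target disappears becomes misleading when the receptor is inherited and its driver genes are also active elsewhere. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, for example, lung interstitial macrophages are lost at doses well below those that reduce microglia. Such lines call for tissues chosen from body-wide expression data, low doses and early sampling.

In this experiment, the receptor gene arrived in a local injection and its expression stayed local. Motor, autonomic and enteric neurons express Cre, but Cre alone does not sensitize them to toxin. A survey of peripheral organs is therefore unnecessary, and ordinary titration will do.

1. Check vector coverage in mice given no toxin by staining for ChAT and the tag. Additional toxin cannot remove neurons that never received the receptor.
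2. Prepare a fresh toxin aliquot, since repeated freezing and thawing can reduce its activity.
3. Compare vehicle, the present dose and one or two higher doses within your approved animal protocol. Hold the vector batch and expression time constant.
4. Give the same doses to mice injected with a control vector lacking the receptor. Monitor weight and general condition, because high doses can be harmful even without it.
5. Collect brains at the interval planned for behavioral testing. Count ChAT-positive cells in matched sections while blind to treatment, and calculate fractional loss as one minus the treated count divided by the vehicle count.
6. Examine neighboring striatal neurons and the nearby basal forebrain cholinergic cells to confirm that the lesion is limited to its target.
7. Adopt the lowest dose that gives sufficient loss while control mice remain healthy.

Then run the learning task with toxin-treated control-vector mice as the comparison group, and verify the position and extent of the lesion in every animal afterward.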